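Dear colleague,

Someone counting genes in a slow-growing bacterium might read a high count as a duplication. Yet one copy near the start of chromosome replication can read high against a gene near the end. Replication is probably slower than speeds from other species suggest, leaving more chromosomes partly copied.

What travels beyond microbiology is that a calculation can conceal an assumption about what is typical. Apply it to a different population, and the answer leans toward the old one. That brings me to your proposal.

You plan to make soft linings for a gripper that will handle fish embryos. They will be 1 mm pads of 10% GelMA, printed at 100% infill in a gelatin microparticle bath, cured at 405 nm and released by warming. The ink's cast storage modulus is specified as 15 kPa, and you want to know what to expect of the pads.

Your cast specification is like those borrowed speeds, and your pad is the unfamiliar bacterium. Trimming the figure for a little extra water and a few pores still assumes something close to a casting. You would predict about 5 kPa, and the linings would yield far more than you had designed for.

No analogy supplies the size of that error, but with GelMA, bath prints can be more than sixteen times softer than castings and swell about twice as much. Trapped particles probably melt away, leaving pores even at full infill. Divide by 15–20 and expect roughly 0.75–1 kPa, or less, as an order-of-magnitude guess. Before settling the jaw spacing, measure released pads from three independent batches beside castings, at the gripper's working temperature, and design around the printed values.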